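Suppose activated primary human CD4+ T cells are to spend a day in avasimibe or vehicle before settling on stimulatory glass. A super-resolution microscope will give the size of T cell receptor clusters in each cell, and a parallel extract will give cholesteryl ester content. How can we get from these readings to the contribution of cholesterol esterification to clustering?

The sole perturbation is avasimibe, which in these cells suppresses glucosylceramide synthase as well as SOAT, lowering plasma membrane hexosylceramide and raising ceramide. The difference from vehicle therefore combines two interventions, and no microscope can separate them. Each needs its own arm. Pactimibe, at a non-toxic dose giving equal ester depletion, tests SOAT. Eliglustat tests the synthase, which the less selective PDMP cannot settle. Image all four arms together and measure both sphingolipids. If pactimibe alone mimics avasimibe, with sphingolipids steady, favour esterification. If eliglustat alone does, favour the synthase. If both do, pursue both.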